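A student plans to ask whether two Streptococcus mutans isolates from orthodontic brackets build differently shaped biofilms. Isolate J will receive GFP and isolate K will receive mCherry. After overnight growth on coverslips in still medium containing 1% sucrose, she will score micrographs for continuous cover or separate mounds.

**1. If K-mCherry formed mounds and J-GFP a lawn, would that show that the isolates differ?**

No. One isolate can give both appearances, depending on which construct it carries. Her design changes isolate and construct together.

**2. What should she do before scoring?**

She should compare each labeled strain with its unlabeled parent across three independent cultures in antibiotic-free medium, also growing the labeled strain under any selection she intends to use. She must confirm fluorescence, because plasmid loss could mask an effect, and view at least five sites per sample in brightfield. Only strains resembling their parents within replicate variation qualify.

**3. Suppose K's parent makes a lawn, while K-mCherry consistently makes mounds. What follows?**

That strain misrepresents K. The comparison does not identify why, since the protein, plasmid, resistance marker, selection or a mutation could be responsible. She should test K-GFP next, moving to a fresh transformant or another vector or marker if it also fails. If K-GFP and J-mCherry both match their parents, she should use that pair.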